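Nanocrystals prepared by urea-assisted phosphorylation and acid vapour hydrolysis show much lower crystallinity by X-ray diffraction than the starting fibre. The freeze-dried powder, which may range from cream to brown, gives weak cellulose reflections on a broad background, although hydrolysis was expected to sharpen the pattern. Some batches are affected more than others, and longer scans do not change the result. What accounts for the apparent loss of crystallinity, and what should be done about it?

Most likely, amorphous residue is masking intact crystals. Vapour hydrolysis cuts chains but removes nothing, so sugars, condensed phosphates and urea products stay until washed out. Browning points to sugar degradation products too, which would fit variable urea carryover into the acid step.

Work through the causes in this order:

1. Remove residue from a poor batch. Wash by centrifugation in about 0.5 M NaCl, neutralise, dialyse to steady conductivity and rescan. Mass loss with stronger reflections confirms it, although insoluble brown matter may remain. In future, wash and dry before hydrolysis too.
2. Check for real damage from excessive phosphorylation. Scan washed fibre taken before hydrolysis and titrate its charge. If it is highly charged and already poorly crystalline, shorten the cure or use less phosphate.
3. Check the mounting, since fluffy powder gives little signal over the holder background. Gently pack equal masses on a zero-background holder and subtract a blank. Longer scans only reduce noise.

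Some broadening is normal when bundles separate into thin crystals, and it lowers the Segal index, so compare whole patterns. If doubt remains, solid-state carbon-13 NMR can distinguish disordered cellulose from contaminants. Remake any batches that stay brown after washing.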